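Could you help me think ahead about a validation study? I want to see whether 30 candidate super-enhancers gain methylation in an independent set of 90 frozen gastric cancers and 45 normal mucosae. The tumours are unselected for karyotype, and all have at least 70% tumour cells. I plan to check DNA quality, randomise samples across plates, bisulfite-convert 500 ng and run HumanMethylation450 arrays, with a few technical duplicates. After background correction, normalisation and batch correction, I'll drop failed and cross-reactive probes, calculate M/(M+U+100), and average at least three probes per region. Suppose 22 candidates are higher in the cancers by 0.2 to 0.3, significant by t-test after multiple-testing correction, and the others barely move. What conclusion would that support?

It would support the conclusion that 22 of your 30 candidate super-enhancers are hypermethylated in gastric cancer relative to normal mucosa, replicated in an independent cohort. The other eight would not have validated.

With unselected karyotypes, it is natural to wonder about amplifications and deletions. However, your beta value is a ratio, and a change in copy number scales the methylated and unmethylated signals together. The offset of 100 barely matters against typical intensities in the thousands: halving a total of 5,000 moves a beta near 0.5 by roughly 0.01. Homozygous deletions or changes affecting one differently methylated allele can shift individual tumours, but they would have to recur in the same direction across most of your 90 cases, at 22 regions, to create average gains of 0.2 to 0.3. That is implausible.

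Randomised plates, good tumour content and several probes per region make differences this large convincing. Report each region's mean difference, confidence interval and adjusted P value as a validated methylation gain.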